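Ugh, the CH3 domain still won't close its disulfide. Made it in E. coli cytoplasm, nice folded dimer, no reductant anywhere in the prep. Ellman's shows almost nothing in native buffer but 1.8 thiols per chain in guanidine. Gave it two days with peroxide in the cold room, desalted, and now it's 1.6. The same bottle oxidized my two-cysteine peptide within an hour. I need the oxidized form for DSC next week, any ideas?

Add copper as a catalyst, or unfold it, oxidize it, then refold it. Your Ellman's results show that the cysteines are still free but buried in the core, where peroxide alone barely reacts with them. The peptide's were exposed, and the cold room only made your very stable dimer less likely to open.

Start from untreated protein if you have any, since two days in peroxide may have oxidized methionines, which lowers the CH3 melting temperature.

The quickest test is 1 mM CuCl₂ plus 0.3% hydrogen peroxide overnight on folded protein without EDTA, with one aliquot at 4 °C and one at room temperature. Add EDTA, collect the dimer by size exclusion, then check Ellman's in guanidine and intact mass. This can close buried Ig disulfides, but CH3's methionines may oxidize too, so use it for DSC only if it passes the checks in step 5.

Refolding avoids peroxide, so start that the same day. Pilot it on about a milligram, allowing three to four days:

1. Dilute to 0.1 to 0.2 mg/mL in 6 M guanidine, 0.1 M Tris pH 8.5, without EDTA. Keeping it dilute favours the internal disulfide over links between chains.
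2. Add 5 µM copper sulfate and stir gently overnight at room temperature with plenty of air above the liquid.
3. Run Ellman's in guanidine, aiming for under 0.1 thiol per chain. Concentrate the test sample first, as the signal will be weak. When oxidation is complete, add 2 mM EDTA to the batch.
4. Refold by dialysing into cold buffer. If it clouds, step through 2, 1 and 0.5 M guanidine with 0.4 M arginine.
5. Collect the dimer by size exclusion and run a nonreducing gel, adding N-ethylmaleimide before SDS. You want single chains, because the native dimer is noncovalent and Ellman's can't distinguish internal bonds from crosslinks. Intact mass should be 2 Da below the reduced value, without additions of 16 or 32 Da.

Given your deadline, run a parallel pilot in about 2 M guanidine at pH 8.5 with 1 mM each of reduced and oxidized glutathione and no copper, diluting in fully unfolded protein. This lets wrong bonds reshuffle, so it's the better route if copper gives covalent oligomers. If all these fail, periplasmic expression is the fallback.

Start the full batch with two to three times what the DSC needs, and save the final dialysis buffer for the reference cell. Scan some reduced protein too, so you can recognize any leftover as a lower melting shoulder.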